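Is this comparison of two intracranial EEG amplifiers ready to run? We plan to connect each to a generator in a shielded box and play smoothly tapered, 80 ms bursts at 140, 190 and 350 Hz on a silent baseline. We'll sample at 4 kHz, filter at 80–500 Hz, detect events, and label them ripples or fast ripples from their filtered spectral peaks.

Best answer: You are reading frequency from a signal already restricted to the expected range, which can mislead. Short bursts have broad spectra, so one centred outside a filter's range can spill into it and be measured by the spill alone. In patients, that is how a strong 65 Hz burst gets counted as a ripple, and why peaks there need measuring on unfiltered data, with the search extended below 80 Hz.

But the error requires an out-of-band burst to begin with. Your generator is the only source, and its slowest burst is at 140 Hz. All three frequencies sit comfortably inside the passband, and there is no slower activity to masquerade as them.

Run it as written. Take the filtered peaks, count the 140 and 190 Hz bursts as ripples and the 350 Hz bursts as fast ripples, and compare each amplifier's totals with what you played.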